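A spectroscopist expects averaging to sharpen a signal. But near an antibiotic's lowest inhibitory dose, some susceptible bacteria shift their Raman spectra one way, some shift oppositely, and others stay unchanged. The average can look resistant, so cells must be classified individually. A mean can misrepresent any population whose members respond differently.

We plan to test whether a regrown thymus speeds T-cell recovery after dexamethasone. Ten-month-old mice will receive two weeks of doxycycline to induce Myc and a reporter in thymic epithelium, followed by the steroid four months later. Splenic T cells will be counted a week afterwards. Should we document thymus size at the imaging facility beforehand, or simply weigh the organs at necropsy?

Here too, one treatment label may cover unlike individuals, with the unaffected diluting the affected. On the limited evidence available, only about a third of induced mice regrow the thymus, and the remainder express the reporter just as well. Nothing cancels, as it does among the bacteria, but a pooled benefit would shrink to roughly a third and might be missed. Necropsy cannot reliably sort the mice, because dexamethasone itself shrinks the thymus.

Choose imaging, and keep the individual classifications as groups. For ten responders, induce at least 30 mice, or 38 for about 90% assurance. Calibrate ultrasound volume against thymic cell counts in separate, steroid-free mice, and fix a cutoff, such as 1.5 times mean aged-control cellularity. Scan shortly before giving the steroid, then compare recovery separately in enlarged transgenics, unenlarged transgenics, doxycycline-treated littermates and young controls.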